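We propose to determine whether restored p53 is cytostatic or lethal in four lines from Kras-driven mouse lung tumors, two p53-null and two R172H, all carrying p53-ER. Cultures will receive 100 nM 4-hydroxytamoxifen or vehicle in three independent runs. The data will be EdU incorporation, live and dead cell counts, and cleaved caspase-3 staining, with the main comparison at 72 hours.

Every death endpoint will be collected both on plastic and in 3:2 Matrigel and DMEM/F12. Restored p53 slows such lines in either setting, but apoptosis can be seen at 72 hours in gel when monolayers show none. Plastic alone could therefore wrongly support a purely cytostatic reading. The reason for the difference is not settled.

For each line, format and run, we will subtract the vehicle dead fraction from the treated dead fraction, using calcein AM and ethidium homodimer. Cleaved caspase-3 will confirm apoptosis. Death in treated cells lacking p53-ER will halt the analysis until toxicity is resolved.

Since laboratories report differing outcomes, we will test for the discrepancy ourselves. Caspase-positive fractions will be compared with vehicle at 24, 48 and 72 hours in gels, washed monolayers, and monolayers plus all detached cells, including those from medium changes. Follow-up work will use plastic if it matches the gels' rise, with detached cells if needed, and both formats otherwise.

We will call p53 purely cytostatic under these conditions only if proliferation falls, no preparation shows increased death, p21 is induced, and known apoptotic cells stain positive.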